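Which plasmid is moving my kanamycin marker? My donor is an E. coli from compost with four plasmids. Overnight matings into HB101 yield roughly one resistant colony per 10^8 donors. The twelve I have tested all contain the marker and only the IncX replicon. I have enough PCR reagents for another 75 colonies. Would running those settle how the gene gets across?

Colonies this scarce often arise when a transposition or fusion puts the marker on a conjugative plasmid. Which product you recover can depend on the recipient, even among recA⁻ strains, so more HB101 colonies could repeat the same bias. Reports are mixed, so test your donor: mate the same cultures with counterselectable HB101, DH5α and a non-K-12 strain, and type 25 colonies each for the marker and every replicon. Then transform each product into one plasmid-free host and mate again. Much faster transfer suggests that rearrangement was the bottleneck, while none suggests a missing helper.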